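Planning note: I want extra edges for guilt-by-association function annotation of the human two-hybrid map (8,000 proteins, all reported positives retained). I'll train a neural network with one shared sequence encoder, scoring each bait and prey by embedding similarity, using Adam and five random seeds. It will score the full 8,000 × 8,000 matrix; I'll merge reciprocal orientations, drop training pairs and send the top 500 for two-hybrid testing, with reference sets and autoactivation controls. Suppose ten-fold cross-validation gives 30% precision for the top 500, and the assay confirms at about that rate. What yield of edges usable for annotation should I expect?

Multiplying 500 by 30% gives me 150 confirmed pairs, but that counts assay positives. An edge only helps annotation if it carries information from one protein to another, so I need to picture what will occupy the top of my ranking.

Autoactivators could inflate the count, though my controls should catch them. Homologues shared across folds could flatter cross-validation, but I am supposing that fresh testing gives the same rate, so that cannot explain away the confirmations. Sticky hubs and close paralogues would supply fairly uninformative neighbours, which would trim the value of the list without emptying it.

The scoring rule worries me much more. Bait and prey pass through the same encoder, and nothing resembles an embedding more than itself. With cosine similarity or a distance, all 8,000 diagonal entries take the maximum possible score. I am scoring the full matrix, merging orientations leaves the diagonal intact, and dropping training pairs removes only the self-interactions already seen. Thousands of self-pairs remain to fill 500 places, whichever seed I use. An unnormalized dot product is less absolute, since proteins with long embeddings can form high-scoring mixed pairs, but even then no pair can outscore both of its members' self-scores.

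Would my validation notice? I retained all reported positives, including homodimers, so held-out self-interactions count as successes. Many proteins really do bind themselves, and the assay would faithfully confirm them. Both 30% figures could therefore be honest while each confirmed edge merely tells me that a protein shares its own function.

As written, I expect close to zero usable edges, even with about 150 confirmations. I am very confident of that for cosine or distance scoring, and less so for a dot product, where some could survive. Before ordering clones, I will mask the diagonal in both ranking and evaluation, then recompute precision for the top 500 pairs of distinct proteins. The present 30% gives me no basis for forecasting the yield of that new list.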